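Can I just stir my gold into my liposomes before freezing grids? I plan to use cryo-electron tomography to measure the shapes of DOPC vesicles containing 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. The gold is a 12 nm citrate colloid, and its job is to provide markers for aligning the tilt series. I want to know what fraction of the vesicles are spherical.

A tomogram is built from tilted images, which are aligned by following gold beads fixed anywhere in the ice. Your negative vesicles repel citrate gold despite their thiols, so the beads will stay free. That would be a problem if you wanted gold-coated vesicles, in which case you would first make the membrane positive, for example with 25% of the cationic lipid DOTAP by mass. Alignment markers, however, have no need to bind anything. Keep your lipids as they are, mix in the gold just before freezing, and align as usual.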